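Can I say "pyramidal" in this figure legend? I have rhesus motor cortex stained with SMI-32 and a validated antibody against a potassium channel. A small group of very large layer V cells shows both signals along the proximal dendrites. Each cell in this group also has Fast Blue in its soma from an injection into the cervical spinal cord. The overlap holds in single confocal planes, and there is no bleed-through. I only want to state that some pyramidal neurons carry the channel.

**Best answer:** Yes, you can, because the Fast Blue settles what these cells are.

There would be reason to hesitate if their identity rested on SMI-32 and size. In monkey cortex, that antibody also picks up dendrites of certain big multipolar neurons that are likely to be interneurons. A protein restricted to those neurons can therefore look as though it occurs in a few pyramidal cells. In that situation, you would hold off on the name until you had examined their shape and stained for the protein alongside something like neurogranin.

Your cells, however, transported a tracer back from the spinal cord. Cortical interneurons do not send axons there, and corticospinal neurons are layer V pyramidal cells. You already have evidence of identity for every cell in the claim, and it owes nothing to neurofilament staining.

Go ahead with the usual presentation. Show the three channels separately and merged, state how many cells and animals you examined, and write "channel immunoreactivity in retrogradely labeled corticospinal pyramidal neurons."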